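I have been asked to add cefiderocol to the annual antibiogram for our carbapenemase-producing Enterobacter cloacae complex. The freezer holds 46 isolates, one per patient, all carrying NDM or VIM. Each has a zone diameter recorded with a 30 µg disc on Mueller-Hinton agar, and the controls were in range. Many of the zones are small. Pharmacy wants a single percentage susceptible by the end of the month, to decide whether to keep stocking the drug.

I could count the zones today, but these are metallo-β-lactamase producers, in which cefiderocol discs can falsely indicate resistance. Uptake of the drug depends on iron availability, so the agar probably matters, along with disc brand and MICs lying near the breakpoint. Retesting only EUCAST's area of technical uncertainty (ATU) would leave the trap in place, because zones below it can be wrong too, sometimes most of them. Every resistant or uncertain result needs an MIC before I count it.

My plan is as follows.

1. I will sort the zones into those above, within and below the ATU. Only susceptible zones outside it can stand alone. With so few isolates, I will simply run broth microdilution on all 46.
2. I will use iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated commercial equivalent after checking EUCAST's product warnings.
3. I will inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
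4. I will read the first well with a button under 1 mm or only faint haze, unless the kit specifies otherwise. Subject to our current table, ≤2 mg/L is susceptible and anything higher is resistant.
5. I will divide the susceptible isolates by all 46 and state the method.

The evidence for this problem is narrow and may not transfer exactly to Enterobacter or our agar, so I cannot borrow a correction factor. Instead I will tabulate MIC categories for each zone group, noting how I counted ATU results. Matching categories should make up at least 90% of all isolates, and false resistance should affect no more than 3% of MIC-susceptible ones. I will also divide falsely susceptible results by MIC-resistant isolates. Some disagreements will go to the reference laboratory, since kits also err.

If pharmacy needs something sooner, I will label the disc figure a provisional lower estimate and ask them to postpone the decision.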